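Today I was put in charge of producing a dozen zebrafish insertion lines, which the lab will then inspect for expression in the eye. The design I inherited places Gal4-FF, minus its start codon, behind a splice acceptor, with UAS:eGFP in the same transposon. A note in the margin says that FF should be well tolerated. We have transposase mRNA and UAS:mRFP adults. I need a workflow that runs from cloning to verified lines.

The decision that matters most comes before any injection. This Gal4 is only ever a fusion expressed at endogenous levels, and FF in that position probably falls below detection. I could spend months and recover nothing. Gal4-VP16 is toxic when overexpressed, but that harm has not been evident in trap fusions, so I am making it my default. The evidence is confined to one backbone and the explanation is inferred, so I will test it here.

1. I will build the VP16 version and inject it beside FF, using about 25 pg of plasmid with and without 25 pg of transposase mRNA.
2. On day three I will image everything identically. I expect darkness without transposase. With it, nearly every embryo should have green cells, and 20–30% should be bright or broadly labeled. A dim vector goes back for redesign.
3. I will raise the brightest 20–30%. At roughly 0.15 lines per founder with VP16, twelve lines require 12/0.15 = 80 screened founders. My first crosses will update that rate. If N founders give nothing, its 95% upper limit is about 3/N.
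4. Founders will be crossed straight to UAS:mRFP. Real gene traps turn on both colors, while enhancer traps show only green and may account for two-fifths or more of candidates.
5. I will locate each insertion by inverse PCR or 5′ RACE, then confirm an in-frame fusion that is inherited with the fluorescence.
6. Before calling anything a null, I will measure wild-type transcript in homozygotes, since anywhere from almost none to nearly a third may remain.
7. Any line that fades gets recrossed to the red tester, because the internal reporter can be silenced while Gal4 still works.

I should also warn the lab that proteins with signal peptides will probably be missed. A 2A peptide might help, but that is untested and could cost us the apparent bias toward insertions early in genes.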